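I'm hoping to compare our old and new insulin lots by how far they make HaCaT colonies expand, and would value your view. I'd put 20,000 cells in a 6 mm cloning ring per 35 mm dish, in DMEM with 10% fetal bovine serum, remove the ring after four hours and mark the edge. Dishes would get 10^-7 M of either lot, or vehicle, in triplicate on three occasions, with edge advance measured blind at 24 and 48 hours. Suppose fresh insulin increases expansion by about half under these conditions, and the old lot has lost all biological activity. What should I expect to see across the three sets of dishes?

I'll first check whether the insulin could run out. Assuming 2 mL per dish, 10^-7 M gives 200 pmol. Even with roughly 100,000 binding sites per cell, 20,000 cells hold only about 3 fmol at once. Turning those over several times an hour for two days would consume around a picomole or less. Some loss to plastic and degradation will occur, but the dose is far above the insulin receptor's roughly nanomolar affinity, so exhaustion is implausible. That excess could conceal a partial loss of potency, but it cannot rescue a completely inactive lot.

Could serum mask the difference? Ten percent serum supplies roughly picomolar to tens of picomolar insulin, along with IGFs and other growth factors, so I expect the controls to expand. However, the assumed 50% gain already applies in this medium, and all three groups share that background.

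Then I wonder about space and timing. The ring encloses about 28 mm², giving roughly 700 cells per mm², so some early change may involve cells spreading and filling gaps, equally seeded in all groups. At a rough edge speed of 5 to 20 µm per hour, I'd expect 0.25 to 1 mm of advance in 48 hours. That is readily measurable and far short of the roughly 14 mm available before the dish wall, so the controls cannot catch up through lack of room.

I therefore expect the old-lot dishes to look like vehicle, with both expanding, and the new-lot dishes to advance about 1.5 times as far. For illustration, if vehicle advances 0.4 mm, the old lot should give about 0.4 mm and the new lot about 0.6 mm. The absolute gap should be clearer at 48 hours than at 24. The comparison should work as planned.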